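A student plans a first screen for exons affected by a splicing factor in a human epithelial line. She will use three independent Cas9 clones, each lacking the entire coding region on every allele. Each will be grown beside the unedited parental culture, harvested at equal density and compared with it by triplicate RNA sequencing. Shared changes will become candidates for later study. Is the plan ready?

The usual fear, that a truncated protein survives editing, is answered by the complete deletion.

A subtler issue in any comparison is whether the baseline has been shifted towards the test condition, concealing part of the difference. In red-cell assays, for example, plain buffer can burst enough cells to mask the damage done by a test protein. In knockout work, a control clone taken through Cas9 selection can retain a band but make far less protein than its parents, so that perhaps only sensitive exons differ.

This requires a control that has undergone selection. Hers is the parental culture itself, whose expression defines the normal dose. She can run the screen as written, calculate each exon's inclusion fraction, and shortlist those that differ from parental cells in all three knockouts.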